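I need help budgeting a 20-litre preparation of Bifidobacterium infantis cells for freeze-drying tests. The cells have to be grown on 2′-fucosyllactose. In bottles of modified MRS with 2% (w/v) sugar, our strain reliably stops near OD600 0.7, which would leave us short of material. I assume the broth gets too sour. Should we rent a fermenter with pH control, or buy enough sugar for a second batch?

Most people would try pH control first, but that spends money on a cause you have not established. Biomass can be lower at 2% oligosaccharide than at a fraction of that dose, sometimes by nearly half. You might harvest more cells by buying less sugar.

Set up small cultures at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, using identical inocula and base medium strength. Include a no-sugar control and a matching lactose series. Record three biological replicates for about 72 hours so that you catch any second growth phase. Measure starting and final pH and leftover sugar.

Plot blank-corrected final OD against dose. A simple acid or nutrient ceiling should give a curve that flattens, and a small pH-controlled run would then be sensible. If the curve peaks and falls, repeat the best dose independently and budget from that yield. Twenty litres needs 140 g at 0.7%, compared with 400 g at 2%.

The decline is thinly documented and its mechanism is unknown, with pH still a possible contributor. Base the order on your own curve, without assuming a doubled harvest.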